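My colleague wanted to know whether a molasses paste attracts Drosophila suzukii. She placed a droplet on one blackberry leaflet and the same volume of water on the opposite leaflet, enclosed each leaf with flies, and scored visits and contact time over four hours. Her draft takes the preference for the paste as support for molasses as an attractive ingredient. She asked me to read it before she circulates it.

These flies can visit plain agar far more than water and spend much longer there, sometimes rivalling their response to real bait. The draft therefore cannot yet credit molasses. She should pair the paste directly with an equal volume of gel made from only agar and water, after checking that it stays raised for four hours. Separate arenas should compare agar with water to measure the blank's own pull, as the evidence for it is limited. With sides randomised and arenas as replicates, she should report paste-to-agar ratios and confidence intervals. Beating water alone is weak support.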